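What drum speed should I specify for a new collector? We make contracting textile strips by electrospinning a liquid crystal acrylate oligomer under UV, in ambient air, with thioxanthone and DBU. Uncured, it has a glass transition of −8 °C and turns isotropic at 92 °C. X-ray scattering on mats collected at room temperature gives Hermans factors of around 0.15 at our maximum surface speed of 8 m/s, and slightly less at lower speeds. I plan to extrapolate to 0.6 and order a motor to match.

Hold off on the motor. Your extrapolation assumes that drawing limits the orientation, but 8 m/s is already a workable speed. An oligomer above its glass transition can arrive well aligned and then relax while oxygen delays crosslinking. A faster drum would do little about that delay.

Aim an infrared lamp at your present collector and bring its surface to around 50 °C, leaving the enclosure near 26 °C. That is well below your clearing point. You might expect heat to erase order and cold to save it, yet moderate warmth can improve both orientation and fiber definition, apparently because the network forms sooner. Support rapid gelation with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, and 0.4 W/cm² at 365 nm.

The mechanism is inferred and the gain has not been quantified, so collect strips with and without heating at the same speed. After a dichloromethane wash, check them by electron and polarized microscopy, then repeat the scattering. Reassess speed under whichever condition preserves more order, and only then decide on a purchase.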